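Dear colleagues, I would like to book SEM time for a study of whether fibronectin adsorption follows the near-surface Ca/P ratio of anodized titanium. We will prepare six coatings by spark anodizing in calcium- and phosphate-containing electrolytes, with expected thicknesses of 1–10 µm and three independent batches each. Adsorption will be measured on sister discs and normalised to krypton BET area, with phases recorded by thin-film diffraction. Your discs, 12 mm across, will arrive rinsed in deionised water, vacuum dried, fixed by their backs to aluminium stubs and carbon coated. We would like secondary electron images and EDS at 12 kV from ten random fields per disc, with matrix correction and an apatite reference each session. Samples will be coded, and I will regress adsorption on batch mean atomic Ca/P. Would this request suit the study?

Your regression depends on whether the Ca/P ratio we measure is the one that fibronectin encounters, so I have considered how precise spectra could still give you the wrong predictor.

Several possible problems are already handled. A 12 kV beam excites both calcium and phosphorus adequately, and carbon coating avoids the overlap of gold or platinum lines with phosphorus. Pores and slopes will disturb the matrix correction, but averaging ten fields should reduce the scatter. Signal from the underlying titanium mostly dilutes both elements together, so it matters little to their ratio. Your BET and diffraction measurements also address differences in area and crystalline phase.

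Sampling depth is harder to dismiss. At 12 kV, the X-rays will come from roughly the top micrometre, whereas the protein interacts with the outermost few nanometres. Spark anodized coatings are often graded, with calcium richer towards the outside and phosphorus extending further inward, and rinsing can alter the outer skin again. We would be averaging through nearly all of your thinnest coating but only the outer tenth or so of your thickest. Two coatings with identical surfaces could therefore return different ratios, creating a trend that really reflects thickness, or hiding a true relationship.

The apatite reference would read correctly throughout because it is uniform with depth, and independent batches would reproduce the same bias. Lowering the voltage would not solve this, since a beam that usefully excites the calcium K line still samples roughly a few hundred nanometres.

I would make one change: obtain Ca/P by XPS on sister discs from every batch, rinsed identically but neither carbon coated nor sputter cleaned, and use that value in the regression. XPS samples roughly the top five to ten nanometres. Keep the SEM booking for morphology and coating composition. I cannot tell how steep your gradients are, but I am fairly confident that EDS alone risks a misleading answer.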